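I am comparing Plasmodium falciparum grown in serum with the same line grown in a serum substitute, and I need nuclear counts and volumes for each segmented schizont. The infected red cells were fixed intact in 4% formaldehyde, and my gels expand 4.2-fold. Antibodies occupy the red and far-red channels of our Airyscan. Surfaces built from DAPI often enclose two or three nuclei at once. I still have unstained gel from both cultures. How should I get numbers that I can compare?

Separate the nuclei first, because every merger lowers the count and inflates the volume. Raising the DAPI threshold would also shrink the objects you want to measure. Instead, stain their boundaries and subtract that signal from DAPI.

Use DyLight 488 NHS ester diluted in PBS containing 3% bovine serum albumin (BSA). It is tempting to omit BSA because its amines can compete for the dye, but in plain PBS you will mainly see protein-dense rhoptries and centriolar plaques. With BSA, you see the red cell membrane, parasite plasma membrane and nuclear envelope. The BSA must be in the dye solution, as blocking alone does not produce this pattern.

1. Return your expanded gels to PBS and block in 3% BSA for 30 minutes. Apply primary antibodies and wash.
2. Prepare 10 µg/mL dye in 3% BSA/PBS with the secondaries and DAPI.
3. Shake gently for 2.5 hours at room temperature in the dark.
4. Wash three times for 10 minutes in PBS with Tween-20, then re-expand in water.
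5. Acquire stacks at 0.2–0.3 µm spacing.
6. Subtract the NHS channel from DAPI and build surfaces using an automatic threshold.
7. Inspect for merged or split nuclei, then count them in each schizont.
8. Divide volumes by the cube of each gel's measured expansion factor. At 4.2-fold, the divisor is about 74.

The evidence is limited and the contrast gain has not been quantified, so begin with two pieces of one gel, one in each diluent. Look for nuclear rims in single slices, regardless of overall brightness, and confirm that subtraction spares nuclear interiors. Then treat both cultures identically and record the diluent with every image. Describe your volumes as DNA-based, since the surfaces still come from DAPI.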